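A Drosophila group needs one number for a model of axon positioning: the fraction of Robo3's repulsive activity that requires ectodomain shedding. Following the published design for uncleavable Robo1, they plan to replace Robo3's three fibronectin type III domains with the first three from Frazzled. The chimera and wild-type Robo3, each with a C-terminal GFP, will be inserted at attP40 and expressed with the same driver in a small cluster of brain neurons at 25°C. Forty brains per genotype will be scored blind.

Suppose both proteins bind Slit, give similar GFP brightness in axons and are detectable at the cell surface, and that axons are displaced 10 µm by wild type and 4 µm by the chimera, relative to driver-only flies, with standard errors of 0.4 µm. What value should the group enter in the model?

The tempting value is 1 − 4/10 = 0.60, with a standard error of about 0.04. Noise cannot explain a gap that large. The shared landing site, driver and temperature, together with similar axonal GFP, make unequal expression an unlikely cause. Slit binding and surface detection argue against gross misfolding or complete retention inside the cell, although they do not establish equal surface amounts.

The chimera, however, differs from wild type by three entire domains. Replacing them could alter receptor spacing, clustering, partner binding or the transmission of Slit binding across the membrane. None of the stated controls tests those functions. A chimera that is shed normally but signals poorly could bind Slit, reach the surface and move axons exactly 4 µm. So could one that is impaired only in shedding.

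Does the Robo1 precedent separate these readings? It makes the design reasonable to try, but Robo3 is a different protein, and nothing given shows that it is shed in these neurons or that the swap prevents this. The C-terminal GFP cannot settle the matter, since it marks both intact receptor and the fragment left after cleavage.

Nor is 0.60 a safe upper limit. Other damage from the swap would make it an overestimate, but residual cleavage could support the remaining 4 µm and make it an underestimate. Scoring more brains would resolve neither problem.

The group should enter no measured value for shedding dependence, leave that parameter free between 0 and 1, and report 60% only as the loss of displacement caused by the domain swap. Confidence is high that these data do not identify the requested fraction. Before fixing it, they should measure ectodomain release from both proteins and, if the chimera is resistant, test whether restoring cleavage within that chimera restores repulsion.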